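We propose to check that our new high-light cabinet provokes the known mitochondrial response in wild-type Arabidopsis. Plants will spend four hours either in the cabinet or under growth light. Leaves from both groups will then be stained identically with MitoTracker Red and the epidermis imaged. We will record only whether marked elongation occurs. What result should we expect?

As reviewer, I paused over the dye, since even the controls receive it while alive. A probe that alters its target can move the baseline unnoticed. MitoTracker Red can indeed make Arabidopsis mitochondria look larger and longer than protein markers do, for reasons still unproven, which is why native lengths should come from unstained reporter plants.

That bias misleads when a stained value is offered as native, or when the exact size of an effect matters. This proposal seeks only a strong change between identically stained groups, and high-light elongation remains detectable with the dye.

I recommend running it as written. If the cabinet works, expect visibly longer epidermal mitochondria in the exposed leaves than in the controls. Score several plants per group, and report whether the response appeared.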